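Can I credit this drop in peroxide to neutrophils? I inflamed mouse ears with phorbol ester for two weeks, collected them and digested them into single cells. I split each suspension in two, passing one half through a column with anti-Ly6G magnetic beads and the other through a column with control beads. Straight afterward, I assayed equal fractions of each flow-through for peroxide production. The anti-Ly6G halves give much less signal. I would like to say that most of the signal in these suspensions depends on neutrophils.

Yes, provided the usual purity and recovery checks pass.

Anti-Ly6G results become hard to read when the antibody is repeatedly injected into living mice. The murinized version can clear neutrophils while monocytes increase in blood and inflamed skin, and those extra cells could conceal an effect or produce one. Such a rise calls for another regimen verified to leave monocytes unchanged.

Your antibody first met the cells after the ears had been collected. A tube has no marrow or circulation to supply extra monocytes, and both halves began with the same cell mixture. You have no need for a second regimen.

Stain an aliquot of each half to confirm neutrophil removal, using CD11b, Ly6C and Siglec-F because the beads may block Ly6G staining. Check that viability and recovery of other cells are comparable. Then subtract the assay blank, calculate 1 − (depleted signal/control signal) for each mouse, and report the mean with its confidence interval. If that interval lies above one half, your statement about the suspensions stands.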